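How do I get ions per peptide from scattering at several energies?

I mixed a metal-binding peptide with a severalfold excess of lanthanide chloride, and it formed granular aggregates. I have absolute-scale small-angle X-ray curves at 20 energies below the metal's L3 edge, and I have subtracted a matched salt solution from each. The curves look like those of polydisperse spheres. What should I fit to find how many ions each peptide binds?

The excess chloride salt is what matters here. Aggregates can accumulate it, and your blank removes only the bulk solution's contribution. A homogeneous peptide–metal sphere counts that extra metal as bound and can overshoot roughly tenfold.

Give your spheres three intermixed components: peptide·Lnₓ (1), peptide-free LnCl₃ (2) and water. Each solute has number density nᵢ = φᵢdᵢN_A/Mᵢ, from its volume fraction, mass density and formula mass. With Zᵢ electrons per formula:

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³)

n_Ln = xn₁ + n₂

Solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q. Fit the three terms simultaneously to Δρ²P, Δρ·n_Ln·P and n_Ln²P, where P is the absolute intensity of lognormal spheres at unit contrast. Vary x, densities, fractions, particle concentration and sizes.

Report x, because n_Ln/n₁ still includes salt. Scattering cannot divide the metal uniquely, so map chi-squared against x within plausible bounds. This model has had little testing, so check washed pellets by ICP-OES and ultraviolet absorbance, and prefer that ratio if x is poorly constrained.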